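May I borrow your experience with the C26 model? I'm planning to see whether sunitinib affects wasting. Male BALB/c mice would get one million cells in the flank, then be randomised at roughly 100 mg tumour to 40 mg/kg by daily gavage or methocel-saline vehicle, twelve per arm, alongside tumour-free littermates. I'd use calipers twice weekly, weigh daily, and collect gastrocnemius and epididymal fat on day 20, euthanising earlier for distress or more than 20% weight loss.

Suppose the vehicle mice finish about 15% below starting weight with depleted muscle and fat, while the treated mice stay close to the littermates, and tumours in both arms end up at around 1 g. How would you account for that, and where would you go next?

With an antiangiogenic drug, the first thing to consider is whether the treated mice simply carried less tumour. That would need a substantial difference in burden, and both arms finishing near 1 g argues against it. Your caliper curves will show whether treated tumours lagged and caught up late. Compare any mice euthanised early at matched times, since their removal would tend to understate wasting in the vehicle arm.

Size does assume that a gram of tumour holds similar amounts of living tissue in each arm. Sunitinib can increase necrosis, so treated tumours might secrete less despite weighing the same. However, untreated C26 tumours also become necrotic, and this line causes wasting at modest burdens. Near-complete protection would probably require a large loss of viable tissue, which histology would readily show. I would consider that a possible contributor, but an unlikely full explanation.

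Body weight can also be flattered by tumour mass or retained fluid. Here the tumour adds roughly 4% in both arms, and oedema would not explain preserved epididymal fat alongside preserved muscle.

I would therefore read this as real protection from cachexia, largely separate from control of tumour growth. C26 wasting depends heavily on IL-6-family signalling, so the likeliest account is that sunitinib reduces either the production of those signals or the host's STAT3-linked catabolic response. Next, measure plasma IL-6 and LIF, muscle phospho-STAT3, MuRF1 and atrogin-1, fibre area, food intake and viable tumour fraction. Lower cytokines would point towards the tumour or its myeloid cells, whereas unchanged cytokines with quieter muscle signalling would point towards the host tissue. You could test the latter in myotubes given C26-conditioned medium with and without sunitinib. Then add drug-treated tumour-free mice, and ask whether starting treatment after weight loss begins preserves strength and extends time to humane endpoint.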